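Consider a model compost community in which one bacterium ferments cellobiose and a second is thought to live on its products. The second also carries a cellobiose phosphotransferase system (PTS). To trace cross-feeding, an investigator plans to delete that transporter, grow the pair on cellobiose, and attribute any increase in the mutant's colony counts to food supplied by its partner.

A recipient's colony count reflects all the carbon it obtains, including any cellobiose it still consumes directly. Transporter deletion does not guarantee that this share is zero. In E. coli PBIO729, growth on 1% L-sorbose survives loss of the transporter genes sorAM but is abolished by loss of the reductase gene sorE. If other PTSs supply that uptake, similar overlap could occur in a compost bacterium.

First culture the recipient's parent and mutant separately for about 72 hours in minimal medium with cellobiose at the community concentration, alongside glucose and no-carbon controls. Then divide each strain's growth-curve area in cellobiose broth by that in unsupplemented broth. Growth on cellobiose alone, or a ratio distinctly above one, indicates direct use.

Where use persists, try an in-frame deletion of the earliest pathway-specific enzyme with no predicted substitute, then retest and complement. Watch for ratios distinctly below one, since a blocked strain can be inhibited, as the sorE mutant is by sorbose. Try less cellobiose in that case, and report any remaining sensitivity alongside the nutritional loss.

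Assemble the community with the transporter mutant if it shows no direct use, and otherwise with a verified enzyme mutant.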